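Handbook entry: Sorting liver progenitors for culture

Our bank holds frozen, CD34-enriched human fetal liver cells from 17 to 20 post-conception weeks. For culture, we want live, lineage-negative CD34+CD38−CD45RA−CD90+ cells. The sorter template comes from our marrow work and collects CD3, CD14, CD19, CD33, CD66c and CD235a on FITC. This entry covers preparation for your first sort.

1. **Remove CD66c and CD33 from the FITC mixture.** Each labels much of the CD34+ population in liver of this age, possibly most of it, so excluding them could discard stem cells.
2. **Give every lineage antibody its own channel in a pilot.** Pooling conceals which antibody rejects which cells. Add CD34, CD38, CD45RA, CD90 and CD49f.
3. **Block Fc receptors and set boundaries with fetal fluorescence-minus-one tubes.** The largest peak may itself be positive. Adult blood mononuclear cells serve as a brightness reference.
4. **Calculate each exclusion's cost for every donor.** Divide marker-positive CD34+CD38−CD45RA−CD90+CD49f+ events by all events with that stem cell phenotype. Restore an antibody only if this fraction is negligible, since those cells will go to waste.
5. **Thaw enough for the smallest gate, which may be the negative one.** Divide the events needed by the product of gate frequency, viability, CD34 purity and recovery.

Evidence for this pattern is limited and qualitative, so repeat the pilot when clones or ages change. Only functional testing can establish whether positive cells engraft.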